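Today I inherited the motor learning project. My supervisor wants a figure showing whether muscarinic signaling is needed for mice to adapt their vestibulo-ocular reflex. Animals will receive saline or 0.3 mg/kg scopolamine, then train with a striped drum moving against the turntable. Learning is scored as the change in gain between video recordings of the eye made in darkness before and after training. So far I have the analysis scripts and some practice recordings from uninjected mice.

The usual preparation is pilocarpine to keep the pupil small in darkness, but it works through receptors that scopolamine will have blocked. I could lose reliable tracking in precisely the group whose learning I care about. Carbachol or a heavier dose would only continue that competition, at greater systemic risk.

So I need to ease the dilator's pull as well. I will pair pilocarpine with Combigan, which is brimonidine 0.2% plus timolol 0.5%, because brimonidine cuts noradrenaline release. Every mouse gets the pair for every session, baseline and saline included. Otherwise an apparent learning deficit could be an eye drop effect.

Before any training, I'll rehearse in the dark with scopolamine-treated mice. I'll try 1–2 μL of Combigan on the camera-side eye when I inject, wait five minutes, and add a matching volume of 1–2% pilocarpine, removing spare fluid both times. The first test follows about 15 minutes later, and the last should fit within 90 minutes of injection. I want the lowest dose that lasts through that final test. This timing is unvalidated and the claimed advantage is anecdotal, so I'll measure pupils with pilocarpine alone too.

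Saline mice need their own comparison of the two preparations, with temperature and alertness checks, since brimonidine may sedate and timolol may lower heart rate. I'll also record diameter at each test and correct the calibration, so a changing pupil cannot pass for learning.

Gain is eye amplitude divided by table amplitude, and I expect about 0.5–0.9 in untrained controls over 0.2–1 Hz at a 25°/s peak. Scopolamine itself may take away about half, so learning must be judged from a pretraining value taken on the drug. Simply retesting can shave off around a tenth, so I'll keep test times identical across groups.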